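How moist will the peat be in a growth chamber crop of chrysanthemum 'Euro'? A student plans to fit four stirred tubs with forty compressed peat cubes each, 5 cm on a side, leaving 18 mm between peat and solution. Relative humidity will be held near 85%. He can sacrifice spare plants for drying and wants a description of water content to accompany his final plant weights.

Ordinarily one would dry a few cubes and quote their mean, but that describes a typical cube only when the cubes are alike. Following their history shows why these will differ.

At first no roots reach the solution, and peat that receives no splash or watering loses moisture. Expect around a fifth of cubes to be under 30% water by volume just after transplanting.

Over several days roots span the gap, some singly and some clinging in groups of three or more. Expect around a fifth of cubes to have such bundles and exceed 70%. Both shares are rough, and neither says how long a cube stays wet.

To see how water might climb, assume that a bundle contains fully wettable channels. Capillary rise is then about h = 15/r, with both lengths in millimetres, so a radius below roughly 0.8 mm would clear 18 mm. Wicking is therefore the probable cause, although age or simple root contact could also explain the contrast.

Whatever the cause, the crop is a changing mixture. Its mean is f₁w₁ + f₂w₂ + f₃w₃, where f is the fraction of cubes and w their water content in three classes: no roots in solution, separate roots, and a continuous wet bundle. Very different mixtures give the same total, so he needs the individual terms.

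To obtain each f, he records gap and cube height and classifies the roots as they hang. Lifting first could create the very bundles he is counting.

To obtain each w, he weighs spares from every class present, oven dries them and reweighs them, without presuming that separate roots mean dry peat. A gram of water occupies about a cubic centimetre, so w = 100 × grams lost / 125.

He should do this soon after transplanting and again after establishment, tabulate f and w against days since transplanting, and compare his final plant weights by class.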